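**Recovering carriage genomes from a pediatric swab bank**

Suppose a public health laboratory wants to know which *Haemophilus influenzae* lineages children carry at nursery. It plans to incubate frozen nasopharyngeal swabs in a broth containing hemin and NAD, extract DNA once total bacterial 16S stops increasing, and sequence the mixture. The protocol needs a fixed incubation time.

Choose that time from the target's own curve. Total 16S mainly reflects the abundant organisms, so it can flatten while a minor species is still gaining DNA. This happens with *Histophilus somni* in at least some culture-positive, dry-frozen calf nasopharyngeal swabs. In aerated brain heart infusion with glucose, the total plateaus at 10 h, whereas *H. somni* peaks near 14 h with typical coverage at least tripled. Whether *H. influenzae* does likewise has to be measured.

Incubate four banked swabs known to be positive, plus one negative, in the intended broth. Spin down 1 mL from each at 0, 8, 10, 12, 14 and 16 h. Quantify *H. influenzae* copies per mL by specific qPCR alongside 16S, sampling later if the target is still climbing. Draw each positive individually, since pooling with negatives can mask a rise.

Should the positives never exceed baseline, try fresh swabs or different culture conditions before believing any negative. If they do rise, write the hour of the *H. influenzae* maximum into the nursery protocol.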